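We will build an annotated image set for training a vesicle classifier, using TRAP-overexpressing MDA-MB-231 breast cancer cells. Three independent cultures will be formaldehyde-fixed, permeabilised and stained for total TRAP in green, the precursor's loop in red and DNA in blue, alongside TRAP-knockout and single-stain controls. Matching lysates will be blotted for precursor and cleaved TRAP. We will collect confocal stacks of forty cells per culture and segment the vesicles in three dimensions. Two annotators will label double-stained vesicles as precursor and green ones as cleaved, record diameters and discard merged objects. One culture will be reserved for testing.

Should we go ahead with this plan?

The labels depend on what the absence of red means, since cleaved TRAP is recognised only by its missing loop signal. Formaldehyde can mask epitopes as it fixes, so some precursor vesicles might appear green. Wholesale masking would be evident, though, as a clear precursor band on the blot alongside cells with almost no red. Would any planned control reveal masking confined to vesicles? The cells would still show red elsewhere, the knockout would be blank, and the single stains would look clean. The blot pools all compartments and denatures the protein, so even a strong cleaved band would not say what a green vesicle holds. A loop that proteases can cut in one setting might be folded away or covered by a partner in another. Hidden precursor could therefore be labelled cleaved by both annotators, and the reserved culture would share the error.

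This is only a possibility, but the whole cleaved class depends on excluding it. Before annotating, find cells with precursor and no detectable cleaved TRAP on a reducing blot, perhaps the parental line, and stain and image them identically. Meanwhile, collect the stacks and label vesicles only as double-stained or green-only. If the control also has green-only vesicles, leave their isoform unassigned. If they appear only where cleavage occurs, reading them as cleaved becomes more defensible.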